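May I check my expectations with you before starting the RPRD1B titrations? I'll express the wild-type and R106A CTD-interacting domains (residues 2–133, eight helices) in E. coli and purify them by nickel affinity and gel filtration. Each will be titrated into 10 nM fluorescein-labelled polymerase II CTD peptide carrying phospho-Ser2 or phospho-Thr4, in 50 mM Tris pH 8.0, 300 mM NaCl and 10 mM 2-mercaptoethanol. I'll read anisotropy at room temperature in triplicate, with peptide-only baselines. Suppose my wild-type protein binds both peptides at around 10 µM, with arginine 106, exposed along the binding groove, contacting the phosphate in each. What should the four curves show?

The first thing I notice is that arginine 106 is exposed. A mutant can lose binding simply by unfolding, but that would require this side chain to be holding the fold together. Replacing a surface arginine with alanine, which suits helices well, usually costs little stability, and an eight-helix domain at room temperature should tolerate it. Gross misfolding would also show in the gel filtration you're already running. So I'd read weaker binding as loss of the phosphate contact.

For wild type, then, I'd expect two similar curves rising from the peptide-only baselines. Your 10 nM peptide is far below the Kd, so both should reach halfway at about 10 µM protein and roughly 90% at 100 µM.

For R106A, both curves should shift clearly to the right, since the same contact is lost with phospho-Ser2 and phospho-Thr4. My rough guess is severalfold to tenfold or more, with backbone and tyrosine contacts preserving some weak binding. Titrate to a few hundred micromolar, and report a lower bound on Kd if the mutant curves don't plateau.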